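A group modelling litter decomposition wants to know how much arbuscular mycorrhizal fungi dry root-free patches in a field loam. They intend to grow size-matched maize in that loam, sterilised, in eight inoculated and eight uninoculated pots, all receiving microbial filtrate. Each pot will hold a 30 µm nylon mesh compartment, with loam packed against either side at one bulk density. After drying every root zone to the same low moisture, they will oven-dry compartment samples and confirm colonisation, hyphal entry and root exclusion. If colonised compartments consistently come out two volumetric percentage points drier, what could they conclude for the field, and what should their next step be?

Size-matched maize and a common final root-zone moisture limit the chance that inoculated plants simply use more water. The filtrate reduces differences in other microbes, uniform packing removes bulk density as an explanation, and the final inspections cover failed colonisation and stray roots. A consistent difference would therefore be reasonable evidence of a fungal effect in these pots. Carrying its size to the field requires that water leave the uninoculated compartments as easily as it would leave an ordinary patch of loam.

A 30 µm mesh suits nutrient studies because it stops roots, admits hyphae and, in moist soil, passes water freely. But openings that wide empty at a suction of roughly 10 kPa, far wetter than the intended endpoint. Dry loam continues to conduct through much finer pores and water films, which a drained nylon sheet may interrupt. Packing soil against both faces helps, and some fine particles may bridge the openings, but it does not guarantee continuity. The mesh could become a partial air gap that strands water in the controls while hyphae carry it across in the inoculated pots. In the field, neighbouring roots might draw much of that same water through unbroken soil without fungal help.

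They could thus conclude that the fungi dry soil behind a mesh, but the two points could substantially overstate the field effect, which might be close to zero. More replicates would only estimate the same biased number more precisely.

Their next step should be to test the barrier using fungus-free columns of the same loam at the same density, with and without mesh. They should dry these from one end, at about the pots' rate and to the same moisture, then compare water content beyond the mesh position. If the mesh holds back much less than two points, the result can enter the model as a provisional estimate for similar drying conditions. If it holds back a comparable amount, they should withhold the figure and repeat the experiment with a root barrier that stays conductive at those suctions.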